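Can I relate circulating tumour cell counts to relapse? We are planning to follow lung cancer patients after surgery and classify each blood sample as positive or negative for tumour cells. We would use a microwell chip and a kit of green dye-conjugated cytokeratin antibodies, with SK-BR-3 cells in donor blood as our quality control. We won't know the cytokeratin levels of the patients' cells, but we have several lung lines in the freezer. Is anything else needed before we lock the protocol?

**Best answer:** Test the stain on your lowest-cytokeratin lung line. SK-BR-3 is cytokeratin-rich and easy to find. With cultured low-cytokeratin lung cells in blood on microwell chips, directly labelled green cocktails miss around 90%. Unlabelled antibodies followed by a fluorescent secondary find roughly half to three-quarters. If patients' cells share the problem, you would classify positive patients as negative and distort the link with relapse.

Load your weakest line and SK-BR-3 with a fixable tracker dye, and mix known numbers separately with donor leukocytes. Stain matched aliquots each way, using a CD45 antibody the secondary won't bind. Take thresholds from unspiked and no-primary controls. Count tracked cells, then the share scored cytokeratin-positive. Fix any large cell loss first, and fix staining or imaging if SK-BR-3 scores badly.

**Follow-up:** Will the two-step stain definitely work for our patients?

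**Reply:** No, the gain is established in cultured cells, and patient cells could differ. Let your weak line choose. If both stains do badly, try adding a non-cytokeratin marker and retest. If both do similarly well, keep the kit. If the kit trails badly, lock in the two-step stain.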